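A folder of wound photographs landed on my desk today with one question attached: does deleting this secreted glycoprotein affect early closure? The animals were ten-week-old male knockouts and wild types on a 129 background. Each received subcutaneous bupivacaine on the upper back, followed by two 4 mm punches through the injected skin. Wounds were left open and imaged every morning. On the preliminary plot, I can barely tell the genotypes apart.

Ordinarily I would test genotype against time, find nothing, and call the gene dispensable, but that assumes the anaesthetic affected both groups equally. Bupivacaine can cost wild types their faster start, with consequences lasting days after sensation returns. A true difference can vanish while every wound still heals by the expected date. Enlarging this cohort would leave the problem intact.

So these photographs support only a limited statement: we found no difference under local bupivacaine, it might be hiding one, and the question remains open. Answering it takes a repeat without the drug.

First, I will assign mice of each genotype at random to saline or bupivacaine and operate on all groups side by side. Everyone gets the same substitute pain relief, settled with our veterinary team, and I will record it because systemic agents can also change healing.

Second, I will convert each measurement to f(t), its proportion of the day 0 area. Each daily interval contributes [f(t) + f(t+1)]/2 to the area under the curve. I will total days 0–5 separately, since later catching up can disguise both drug and gene effects.

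Third, I will average each animal's two wounds and estimate (KO − WT) on saline minus (KO − WT) on bupivacaine, with a confidence interval. A pilot will supply the variance for sizing that contrast.

Fourth, I will look at whether wild types close more slowly with the anaesthetic. If they do, and the genotype gap contracts, that indicates masking. This check matters because the supporting evidence covers few conditions and other groups have had mixed results. The gene might truly do nothing here.

Fifth, I will confirm that our 129 mice express the glycoprotein in skin, and examine another strain before extending any conclusion.

Finally, should the knockouts lag, I will treat one wound per mouse with the glycoprotein and the other with vehicle to see whether replacing it restores closure.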